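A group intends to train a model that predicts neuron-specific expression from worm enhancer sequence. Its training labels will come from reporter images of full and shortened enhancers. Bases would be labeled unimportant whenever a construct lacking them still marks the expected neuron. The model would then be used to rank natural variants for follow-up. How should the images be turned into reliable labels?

Expression can depend on sequence, promoter distance and vector junctions. Trimming can alter all three, so surviving signal cannot isolate the contribution of sequence. Equal-length substitution holds the core's position fixed, giving a complementary test. For twk-16, the answers conflict: deleting both flanks leaves weak, unspecific labeling, while substituting either silences the reporter. The cause and generality remain unsettled.

It follows that labels need both tests. Replace each flank, and both together, then compare target and off-target labeling with the intact enhancer. Label flanks unimportant only when deletion and substitution each preserve both measures.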